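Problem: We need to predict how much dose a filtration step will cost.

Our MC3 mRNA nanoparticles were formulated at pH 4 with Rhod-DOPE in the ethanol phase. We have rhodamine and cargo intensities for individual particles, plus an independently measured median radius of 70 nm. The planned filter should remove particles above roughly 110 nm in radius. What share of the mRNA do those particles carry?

Sizing by the square root of brightness would put too many particles above the cutoff and overstate your loss. Premixed Rhod-DOPE tends to report volume, probably because its negative charge carries it inside with the protonated MC3.

Correct for illumination, then use r = 70 nm × (I/median I)^(1/3). The cutoff lies at about 3.9 times median brightness, whereas area scaling would put it at 2.5. Sum the cargo signal above that cutoff and divide by the total.

Evidence covers few formulations, so check that log rhodamine against log cargo has a slope near 1, assuming uniform loading.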